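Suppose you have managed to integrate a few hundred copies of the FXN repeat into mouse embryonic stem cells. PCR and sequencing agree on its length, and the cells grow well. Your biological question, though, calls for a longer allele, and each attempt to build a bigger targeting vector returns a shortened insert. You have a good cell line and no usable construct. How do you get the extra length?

Cut once, right next to the repeat, with wild-type Cas9. That choice matters more than anything else today. Many of you would prefer a nickase because it protects the flanking DNA, and for the C9orf72 hexanucleotide that preference is reasonable. At the FXN and TCF4 triplets, however, nicking may give you no expansions, and nobody knows why. Nor must a full break destroy an FXN tract. The great majority of clones keep their length, and roughly one in thirty gains on the order of 100 to 250 repeats.

Begin by finding a guide that cuts unique sequence about 15 bp from the tract. Downstream works at FXN, but try both sides in separate samples if possible. Mix 120 pmol of Cas9 protein with 230 pmol of guide RNA, let the complex form, and electroporate two million cells. You need no donor and no drug selection. Subclone some untreated cells to reveal spontaneous changes.

Next, plate on feeders and replate on gelatin two days later. Ten days after electroporation, pick 200 to 300 colonies, from which you might recover six to ten expansions. If the frequency is p, you need ln(0.05)/ln(1−p) colonies to be 95% sure of at least one.

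Then amplify across the repeat, with parental DNA alongside. An empty lane is not evidence of a huge allele, since repair may have deleted a primer site. Take the larger products forward to long-read sequencing to establish length, purity and mosaicism.

Finally, sequence both flanks, expecting small indels at the cut. Save clones that were cut but did not expand as controls, and make sure the guide site survives before attempting another round.

The supporting evidence is slim, and findings vary among laboratories. Recalculate p from your own first plate, and compare nuclease with nickase before scaling up in any other repeat or cell type.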